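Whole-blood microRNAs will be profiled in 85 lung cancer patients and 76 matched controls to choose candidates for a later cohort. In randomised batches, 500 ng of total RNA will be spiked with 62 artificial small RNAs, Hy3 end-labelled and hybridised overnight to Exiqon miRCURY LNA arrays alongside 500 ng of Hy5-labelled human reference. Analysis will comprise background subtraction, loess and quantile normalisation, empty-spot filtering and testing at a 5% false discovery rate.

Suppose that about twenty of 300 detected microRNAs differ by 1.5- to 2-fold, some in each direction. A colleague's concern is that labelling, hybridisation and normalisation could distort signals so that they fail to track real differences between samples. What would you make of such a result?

Your colleague's concern turns on whether a distortion could act differently on patients and controls. End-labelling efficiency does depend on sequence and structure, and probes differ in affinity, so brightness is a poor guide to whether one microRNA is more abundant than another. But you are comparing each microRNA with itself, on the same probe, in the same dye and against the same reference, so those biases largely cancel. To manufacture a 1.5- to 2-fold difference between groups this large, processing would have to track disease status, which randomised batches make unlikely. Residual background and saturation tend to shrink real differences, although cross-hybridisation can blur which member of a closely related family is responsible.

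Normalisation deserves a separate look, because loess and quantile methods assume broadly similar distributions across samples. If a large share of microRNAs moved one way, they could hide that shift and create apparent changes in the other direction. About twenty changes among 300, going both ways, gives little reason to suspect this. Your 62 spikes also let you check technical performance directly: if added equally, they should show no group difference approaching 1.5-fold.

The remaining issue is what a real difference means. Whole-blood microRNA comes mostly from blood cells, and anaemia or altered leukocyte proportions in patients could produce changes of this size. Those would still be true differences between the samples and potentially useful markers, but they would not imply a tumour origin.

I would take the result as credible evidence of modest differences in relative microRNA abundance and carry the twenty or so candidates forward, expecting roughly one false discovery at your threshold. Measure them by RT-qPCR in the later cohort, with blood counts alongside, and expect some effects to shrink because you selected the strongest. Labelling, hybridisation and normalisation are unlikely to explain the finding.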